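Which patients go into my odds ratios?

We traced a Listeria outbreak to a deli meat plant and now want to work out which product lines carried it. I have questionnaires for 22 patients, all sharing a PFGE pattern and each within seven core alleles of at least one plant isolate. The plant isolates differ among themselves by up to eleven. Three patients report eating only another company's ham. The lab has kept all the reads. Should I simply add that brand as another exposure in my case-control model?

Best answer: Check the case list before fitting anything. Those three might have misremembered, or they might carry a close relative of your strain from an unconnected producer. Counting outsiders as cases can weaken the real association and tie another company to the wrong outbreak.

Your entry rule cannot tell these possibilities apart. With eleven alleles of diversity at the source, an outsider can be nearer to a plant isolate than plant isolates are to each other. Membership rests on shared variants, perhaps only a handful. Ask the lab to do the following.

1. Include plenty of product and environmental isolates from the plant, unrelated PFGE matches, and an outgroup, such as the same sequence type with another pattern.

2. Merge assembly-based and assembly-free allele calls (summary calls in BioNumerics), skipping missing loci pair by pair. Assembly-based calls will also serve, but assembly-free core calls by themselves can lose the distinction.

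3. Make a neighbor-joining tree rooted on the outgroup. This matters most, because UPGMA's equal-rate assumption can reproduce your cutoff's mistake, while a minimum spanning tree may leave things ambiguous.

4. Provisionally count patients within the clade holding the plant isolates and firmly linked cases, and report their distances too.

5. Verify that clade by whole-genome MLST, SNPs or both. SNP analysis needs a closely related reference, preferably closed, removal of dense variants (three or more in 1,000 bases), and a bootstrapped maximum likelihood tree. Repeat the counts with the outgroup removed.

6. Make sure the known unrelated isolates land outside, since this approach rests on limited experience. Record what separates each excluded isolate from all members, and examine reads at disputed sites.

Review the result with the traceback team, then run your model. Apply the same case definition to all 22, because dropping people merely for their food answers would bias the odds ratios.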